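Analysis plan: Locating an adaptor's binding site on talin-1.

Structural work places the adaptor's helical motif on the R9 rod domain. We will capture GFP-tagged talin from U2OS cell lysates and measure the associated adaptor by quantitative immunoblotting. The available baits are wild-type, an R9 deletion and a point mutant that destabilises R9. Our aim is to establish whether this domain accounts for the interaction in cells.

Each adaptor band arises from binding at all available sites on the captured talin. Below saturation, recovery is roughly proportional to Σ(accessible fraction ÷ dissociation constant). Talin has thirteen rod domains and folds back on itself, so wild-type may supply a low, masked baseline. Requiring the deletion to reduce binding could therefore make us reject a real site.

Prediction. R9 contacts the talin head in the closed state. If talin is mostly closed and other rod domains accept the motif, we favour increased recovery with either mutant. A unique site predicts loss, while already open talin predicts unchanged or reduced recovery. Precedent is too sparse to specify a fold change.

Motif dependence. We will substitute alanine for the adaptor motif's most buried hydrophobic residues. This should disable binding at every site while leaving talin intact.

Candidate sites. We will model each domain with the motif in AlphaFold Multimer, using the structure to join the segments of R7, which R8 interrupts. Ranking will favour low interchain predicted aligned error and agreement among the five top models. We will disregard the screen unless a known binder and non-binder separate.

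Fragments. We will test R9, the candidates and a predicted non-binder as short baits that escape full-length autoinhibition. A positive multidomain bait will implicate only a region. Any bait containing the dimerisation helix will be flagged because it could recruit endogenous talin.

Quantification. Full-length variants will be compared in at least three experiments, dividing adaptor signal by captured bait. We will display GFP-only values and avoid ratios to wild-type if it lies near background. Competition from endogenous talin may also depress that baseline.

Interpretation. Retained or increased binding, together with separate positive fragments, will indicate additional sites without overturning the structure. The motif mutant must abolish any gain. A claim of opening will require testing an independent activating mutation with and without the deletion.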